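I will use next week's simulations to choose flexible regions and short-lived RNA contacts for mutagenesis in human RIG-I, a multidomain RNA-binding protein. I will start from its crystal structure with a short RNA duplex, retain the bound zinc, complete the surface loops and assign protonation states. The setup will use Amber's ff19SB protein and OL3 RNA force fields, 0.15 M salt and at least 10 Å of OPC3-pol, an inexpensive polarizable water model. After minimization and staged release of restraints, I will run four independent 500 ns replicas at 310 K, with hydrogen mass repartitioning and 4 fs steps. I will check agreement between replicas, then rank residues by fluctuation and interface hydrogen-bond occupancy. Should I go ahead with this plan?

Ranking residues by fluctuation and contact occupancy requires the simulated motion to reflect the complex itself. The 4 fs step is unlikely to compromise that, because repartitioning slows the fastest hydrogen motions without changing equilibrium populations. Sampling is also reasonable for the purpose. Four 500 ns runs will miss slow domain rearrangements, but loops and hydrogen bonds that change over nanoseconds will be sampled many times.

The water model is less secure. The ff19SB force field is normally paired with fixed-charge OPC water, and both it and OL3 have fixed charges that already include polarization in an average way. OPC3-pol was designed chiefly to reproduce liquid water cheaply, which does not guarantee balanced interactions at a large, highly charged interface. Near phosphates, lysines and arginines, this water can polarize and strengthen its binding, while the protein and RNA cannot respond similarly to each other. Each contact reflects a small difference between large direct and solvation energies. An error of just 1 kcal/mol changes its odds of being formed about fivefold at 310 K.

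RIG-I grips RNA through many such contacts, using domains joined by flexible linkers. A modest bias could therefore loosen the interface, separate domains or unravel regions around rebuilt loops. Those artefacts would look like the very flexibility and short-lived contacts being sought. Agreement between replicas would not expose them, since all four share the same energy function. Any expansion would also use up the 10 Å solvent margin, although that is ordinarily workable for a compact complex.

The plan should go ahead only with the water changed to standard OPC and matching ion parameters. Artificial loosening with OPC3-pol is a credible risk rather than a certainty, but it bears directly on which mutants get made and is cheap to avoid. Before ranking residues, confirm that each replica retains its domain folds and core crystallographic RNA contacts.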